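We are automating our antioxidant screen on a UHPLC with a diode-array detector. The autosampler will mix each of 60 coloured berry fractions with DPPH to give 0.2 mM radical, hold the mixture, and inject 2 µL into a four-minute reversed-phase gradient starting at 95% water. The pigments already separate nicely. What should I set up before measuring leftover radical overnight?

Establish how much DPPH you need. Water-rich gradients reduce the radical during separation, sometimes removing its peak even at 1 mM, and a short run offers little protection. Using your actual gradient and 2 µL volume, inject DPPH alone from 0.5 to 3 mM in 0.5 mM steps. Plot radical area (517 nm) over reduced-form area (330 nm, eluting earlier) against concentration. Program a final concentration beyond where this ratio flattens, checking that the detector is unsaturated. Start with 2.5 mM, although that guide comes from one system and yours may differ.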